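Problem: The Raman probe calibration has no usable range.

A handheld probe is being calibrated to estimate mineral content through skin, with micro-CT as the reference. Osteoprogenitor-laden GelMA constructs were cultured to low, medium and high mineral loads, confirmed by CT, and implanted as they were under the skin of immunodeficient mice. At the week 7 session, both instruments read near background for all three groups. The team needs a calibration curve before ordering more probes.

Likely cause: The mineral has probably been resorbed. Without an osteoinductive factor, these constructs can be detectable in weeks 1 to 3 yet hold little or no mineral from about week 5. Waiting longer is unlikely to help, and these readings cannot tell you whether the probe works.

Check: Verify that the scanner reads a hydroxyapatite phantom correctly, then stain explants for mineral without decalcifying them.

Remedy: Repeat with fresh implants, taking paired Raman and CT readings at weeks 1, 2 and 3. Finish terminal measurements by week 3. At a fixed threshold, calculate mineral content as mineralized volume times mean mineral density. Fit the probe signal against that same-day value, since the load at implantation may no longer apply.

If calibration targets must last for months, add BMP-2 at implantation. Host-derived bone may then contribute, so remeasure the reference each time.

Limits: Support for this window is slight, and it may shift with donor, gel and mineral load. Follow a few implants weekly through week 5, divide their content by baseline, and finish calibration before that ratio falls substantially.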